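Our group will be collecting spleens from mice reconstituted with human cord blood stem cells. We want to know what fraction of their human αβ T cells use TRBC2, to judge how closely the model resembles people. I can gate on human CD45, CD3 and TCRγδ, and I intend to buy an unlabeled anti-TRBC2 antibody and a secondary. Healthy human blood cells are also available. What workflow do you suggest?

Choose the clone by testing it alongside anti-TRBC1 (JOVI.1), or a staining shortfall could pass for a feature of your model. On healthy human T cells stained indirectly, JX1.1 marks almost two-thirds and SAM.2 marks fewer. Recalculating from single positives alone does not remove that bias.

Start with several human donors. Establish that each secondary binds only its own primary and that nothing in the panel weakens JOVI.1. Gate live, single human CD3+TCRγδ− cells, and keep the reagent that best splits them into two clusters with few double negatives or double positives.

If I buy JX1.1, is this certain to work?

No. The ranking rests on little evidence, differs between labs, and comes from healthy human donors, so repeat the check on your spleen cells. Nor would I assume that every TRBC1-negative cell there is TRBC2+. That inference is a fallback for healthy cells with two clean peaks, and it sometimes fails in patients.

Pilot the dual stain on both materials, and once it passes, report TRBC2+ cells out of all human αβ T cells.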